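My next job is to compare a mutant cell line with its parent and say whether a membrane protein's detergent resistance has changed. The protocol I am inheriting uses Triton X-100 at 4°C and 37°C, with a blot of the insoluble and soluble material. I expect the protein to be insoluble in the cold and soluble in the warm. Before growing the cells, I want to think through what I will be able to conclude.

If both lines do what I expect, I will know only that each releases the protein somewhere within a 33-degree span. That leaves room for a big difference. The LpBBS2 mutant of Lotmaria passim looks normal at either end, yet its acylated reporters dissolve at 20°C while those of wild type mostly pellet.

So I need three temperatures, run together, with 20°C as my opening bid for the middle. Should both lines have released the protein there, I will go colder. Should neither have started, I will go warmer. Then I will lock the setting and repeat with independent cultures.

Cell numbers, detergent concentration and timing must match, and the buffer must reach temperature first. I will load equal volumes of volume-matched fractions and check that cytosolic GFP always comes out soluble.

If weaker raft association lies behind any shift, I will need other evidence to show it. My report will be about detergent resistance, and I will decide it on the pellet-to-soluble ratios at the middle temperature.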